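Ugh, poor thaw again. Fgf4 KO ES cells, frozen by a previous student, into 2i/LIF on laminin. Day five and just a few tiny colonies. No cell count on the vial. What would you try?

I'd keep this plate going and thaw the next vial into a much smaller well, with serum and on feeders if you have them. My best bet is that the vials hold few viable cells, and sparse cultures struggle in serum-free 2i/LIF. Fgf4 nulls can also grow poorly when kept in that medium long term, so they may have been struggling before freezing.

For the current plate, add 10% fetal bovine serum to the 2i/LIF and change half the medium every other day. If the colonies are growing, give them another two or three days, then use Accutase and replate everything into one 48-well or 96-well well. A few colonies are enough to recover a line.

For the next vial, thaw quickly at 37°C, dilute gently into 10 ml of warm medium and spin at 200 to 300 g for three minutes. Count with trypan blue and look again the next morning, which should separate the main causes:

- Few live cells at thaw means a poor freeze or storage. Put everything into one 24-well well, or smaller, aiming for at least 30,000 live cells per cm². Adding 10 µM Y-27632 for the first day may help.
- Plenty of live cells but mostly floaters the next day suggests poor attachment. Use fresh laminin at 10 µg/ml overnight without letting it dry, or switch to fibronectin. Serum also helps them stick. Collect any bright floating clumps when feeding, as they are often alive.
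- Cells that attach and then stall point to the medium. Check what they were frozen from, and recover them in serum/LIF if that was their usual medium. Otherwise, try fresh N2B27 and 2i/LIF with 10% serum.

Thawing a reliable wild-type vial alongside will tell you whether your reagents are at fault. If you're down to the last vial, use feeders with serum/LIF and add 2i later.

Once they recover, maintain them on fibronectin in 2i/LIF with 10% serum, removing the serum at least a day before experiments. Test for mycoplasma, confirm the genotype and count chromosomes, because a bottleneck can select abnormal cells. Then bank counted vials of about a million cells each.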